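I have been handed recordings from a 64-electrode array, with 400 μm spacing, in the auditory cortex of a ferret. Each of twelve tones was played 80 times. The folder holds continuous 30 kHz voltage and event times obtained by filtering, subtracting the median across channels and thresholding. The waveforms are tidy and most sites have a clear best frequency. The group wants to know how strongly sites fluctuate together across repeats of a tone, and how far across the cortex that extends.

Before I correlate anything, I need to know what produced these events. Median subtraction removes the array-wide signal, but background shared by a patch of electrodes survives and can push them over threshold together. If a fraction c of events is shared artifact, Poisson-like counts give r_observed ≈ c + (1 − c)r_true, so a tenth would nearly double a true 0.10. Tidy waveforms, tuning and a decline with distance would not warn me.

I will first measure each pair's fraction of crossings within ±0.5 ms. Chance is about the partner's rate times 1 ms. If there is a widespread excess, dropping channels will not cure it, and I must whiten the voltage across channels and detect again.

1. I high-pass at 300 Hz with a third-order Butterworth filter, forward and backward, remove dead channels and subtract the median, giving X.
2. I decompose its channel covariance as C = EΛEᵀ and form W = E(Λ + εI)^(−1/2)Eᵀ, with ε just large enough to stabilize tiny eigenvalues. This ZCA form keeps outputs tied to their electrodes.
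3. I mark events beyond 3σ in WX.
4. I re-estimate C from X without those events, so that it describes background rather than spikes, then rebuild W and apply it to all of X.
5. I detect negative crossings, starting at 6σ of the whitened background, align them to their minima and inspect the waveforms.
6. I reject deflections beyond 20σ and keep the lower of any two minima within 0.2 ms.

Then I will plot coincidences and within-tone correlations against distance for both versions. The excess should largely disappear while rates and waveforms hold. If rates drop, I will match them, since losing spikes also lowers correlations.

Support for this method is only qualitative and comes from macaques, so those plots matter in a ferret. Whitening could distort real submillisecond synchrony, and drift and multiunit pooling can still raise my estimates.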